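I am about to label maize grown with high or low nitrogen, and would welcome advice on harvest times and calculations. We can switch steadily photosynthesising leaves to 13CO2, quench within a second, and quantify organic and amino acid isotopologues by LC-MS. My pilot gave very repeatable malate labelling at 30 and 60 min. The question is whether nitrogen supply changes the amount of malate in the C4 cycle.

Spend most of your leaves on the first 20 seconds. Your pilot's plateau can include non-photosynthetic malate that labels over minutes, so it only caps the cycle pool. An apparent nitrogen effect could lie entirely in that slower material. Aspartate helps separate them, since it is formed from the same oxaloacetate and very little of it is inactive.

1. In each treatment, measure net assimilation and quench replicates at 0, 5, 10, 15 and 20 s. Add 1, 2, 30 and 60 min for checks.
2. Make sure the unlabelled share (m0) of aspartate decays in a single phase, typically passing below 10–20% within two minutes.
3. Separately for each treatment, fit y = a + bx, where y is malate m0 (%) and x is aspartate m0 (%). Use unaveraged 0–20 s samples, and let the residuals confirm that this window is linear.
4. Take 100 − a as the active percentage and give its confidence interval. Multiply total malate, T, by (100 − a)/100 to obtain the amount you want to compare.
5. Remove T × a/100 from the m0 amount, leave m1–m4 alone and recompute the percentages. Expect m0 near zero by two minutes and an m1 maximum of about 75–90%. Do not interpret later negative m0 as cycle kinetics, or count the built-in early match to aspartate as validation.
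6. Add the slopes of absolute malate and aspartate m1 over 0–5 s. The sum should reach or exceed net assimilation, which checks label delivery but not the active fraction.

The result will run low if active malate lags aspartate, and high if a lot of aspartate is idle. Neither these pool sizes nor their explanation has been independently confirmed, and other groups' results are mixed. Calculate the plateau estimate from the same time courses to see whether the gap is large or negligible at each nitrogen level.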